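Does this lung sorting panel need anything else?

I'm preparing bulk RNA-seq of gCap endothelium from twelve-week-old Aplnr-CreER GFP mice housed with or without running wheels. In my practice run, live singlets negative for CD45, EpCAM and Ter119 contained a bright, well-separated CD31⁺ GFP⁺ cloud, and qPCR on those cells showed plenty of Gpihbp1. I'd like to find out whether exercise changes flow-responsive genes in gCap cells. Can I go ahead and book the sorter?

Best answer: Most people would collect that cloud and trust Gpihbp1, but labeled venules express it as well. Your cloud is gCap-enriched. Expect around one labeled cell in twenty-five to sit in arteries or veins, even big ones. That estimate comes from sections, which can miss tiny vessels, and your tube's purity is unknown. Since varying arterial carryover could imitate a flow response, try adding a CD157⁻ Kit-high gate, drawn with fluorescence-minus-one controls. It needs validation, so first confirm that Gja5 (arterial) and Slc6a2 (venous) drop relative to your original cloud.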